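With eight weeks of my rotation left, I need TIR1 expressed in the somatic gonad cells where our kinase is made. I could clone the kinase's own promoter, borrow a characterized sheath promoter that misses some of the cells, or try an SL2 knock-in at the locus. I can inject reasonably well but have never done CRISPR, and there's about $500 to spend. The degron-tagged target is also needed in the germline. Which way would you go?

I'd clone the kinase's own promoter and run TIR1 from an ordinary extrachromosomal array. That uses skills you already have, and repetitive arrays are usually silenced in the germline, which helps protect your target there. An SL2 knock-in would reproduce any germline expression of the kinase, and learning CRISPR could consume your eight weeks.

1. In weeks 1 and 2, amplify about 2 to 3 kb upstream of the ATG, or up to the neighboring gene, after checking that the kinase isn't downstream in an operon. Unless that region alone is known to give your pattern, also amplify and purify the kinase's introns as short PCR products, since they may carry enhancers that synthetic introns won't replace. Assemble promoter::TIR1::SL2::mCherry with the unc-54 3' UTR, and build the sheath promoter version alongside as insurance. Primers, assembly and sequencing should fit within $500 if you borrow the TIR1 plasmid.
2. In weeks 3 and 4, inject 20 to 30 animals of the degron strain per construct, using 10 to 20 ng/µL plus a co-marker and carrier DNA to 100 ng/µL total. Include each intron fragment at 2 to 6 ng/µL in the kinase promoter mix, ideally with a linear cassette, so they can join the same array. This may not work for every gene, so inject some without them to compare. Keep three independent lines per mix.
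3. In week 5, check that mCherry appears in the right cells. If the target is fluorescent, confirm that auxin removes it there while sparing the germline, since invisible amounts of TIR1 can still cause degradation.
4. In weeks 6 to 8, run the experiment on 1 mM IAA, or about 1 to 5 µM 5-Ph-IAA for TIR1(F79G), which I'd choose for its lower basal degradation. Include untreated array carriers and treated siblings lacking the array.

Arrays are mosaic, so score animals with mCherry in the relevant cells, and skip integration for now. If the native promoter is silent or too broad, switch to the sheath lines and limit your conclusions to the cells they cover. The knock-in is better as a later project, provided the kinase proves strictly somatic.

Before ordering anything, check the CGC for an existing somatic gonad TIR1 strain, because a cross could replace your backup construct.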